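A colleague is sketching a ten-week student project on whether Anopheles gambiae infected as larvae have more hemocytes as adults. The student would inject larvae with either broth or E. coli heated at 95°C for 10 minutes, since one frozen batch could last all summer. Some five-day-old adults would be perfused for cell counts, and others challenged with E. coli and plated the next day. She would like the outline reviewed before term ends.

The outline needs a group injected with live E. coli. In Anopheles gambiae, live larval infection cuts the bacterial load of challenged adults by around 60–80%, whereas heat-killed cells barely move it. That failure concerns loads, in one colony at one dose, so it does not predict the hemocyte counts. It does mean that unchanged counts after heated cells could not show that infection has no effect.

The student will probably ask why dead bacteria fall short. Being alive is not required, since undegradable microspheres reduce loads by about 60%. Perhaps dead cells are broken down and the stimulus has to last through metamorphosis, or perhaps one dose of cells that cannot multiply is just too weak. Both are only possibilities, and the revision is the same under either.

Have the student inject early fourth instars in the mesothorax with 69 nL of live E. coli in LB, about 34,000 colony-forming units. Compare counts and loads, sex by sex, with broth-injected and untreated groups, and demote the frozen batch to a side comparison.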